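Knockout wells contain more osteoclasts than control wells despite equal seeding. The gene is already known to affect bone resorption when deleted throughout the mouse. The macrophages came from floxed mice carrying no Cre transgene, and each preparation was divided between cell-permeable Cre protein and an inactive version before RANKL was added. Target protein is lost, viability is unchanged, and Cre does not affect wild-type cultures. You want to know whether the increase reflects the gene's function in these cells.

Such an increase can mislead when the gene was deleted throughout the donor animal, because the mutant environment may have primed the precursors and caused the whole effect. Your donors had an intact gene, and both sets of wells came from the same preparations, so their histories are identical. Analyse the experiment as usual. Average replicate wells, subtract control from knockout for each mouse, and report the mean difference with its confidence interval. A consistent increase supports a role within the osteoclast lineage under your culture conditions.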